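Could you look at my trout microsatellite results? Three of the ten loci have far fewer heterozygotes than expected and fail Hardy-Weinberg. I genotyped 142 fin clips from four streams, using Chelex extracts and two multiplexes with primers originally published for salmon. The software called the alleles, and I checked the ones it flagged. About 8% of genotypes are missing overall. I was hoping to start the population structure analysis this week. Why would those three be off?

Null alleles are my best bet. Salmon primers often have mismatches in trout, so one allele fails to amplify and heterozygotes look homozygous. First, rerun Hardy-Weinberg within each stream, then work through these causes.

1. Null alleles are likely if the same loci show deficits within streams and account for much of your missing data. Estimate their frequencies in FreeNA, and repeat some blanks and homozygotes in singleplex, annealing 3 to 5 °C lower.

2. Large alleles may be dropping out or going uncalled, especially with Chelex extracts. Inspect the unflagged homozygotes for faint second peaks or neighbouring alleles filtered as stutter. Rescore these, and re-extract fish that fail at several loci.

3. Pooling distinct streams produces a heterozygote deficit (the Wahlund effect), though usually across more loci. If it disappears within streams, keep those loci, since they are showing the structure you want to study.

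You can still start this week. After rescoring, run the analysis with all ten loci and with the seven clean ones, and compare FST with and without FreeNA's correction. If the conclusions agree, report both. If they differ, rely on the seven, and redesign or replace the problem primers if you need more resolution. Include about 10% of the fish as blind repeats in any rerun to get an error rate.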